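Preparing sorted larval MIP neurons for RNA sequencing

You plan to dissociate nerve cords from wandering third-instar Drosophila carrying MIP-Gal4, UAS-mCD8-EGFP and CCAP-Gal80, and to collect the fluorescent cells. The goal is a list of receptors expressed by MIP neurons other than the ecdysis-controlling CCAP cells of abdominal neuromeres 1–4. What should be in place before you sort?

The unwanted cells can enter this sort and add their receptors to your list, because CCAP-Gal80 leaves some EGFP in them in these larvae. Change to Burs-Gal80 or Pburs-Gal80, either of which suppresses the reporter in those neurons. Before dissociating anything, stain intact wandering-stage cords with anti-EGFP and anti-MIP, including a control without Gal80. The ecdysis cells should show only MIP throughout neuromeres 1–4, and the cells you want should still show EGFP. Make your libraries from the bursicon Gal80 genotype once it passes.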